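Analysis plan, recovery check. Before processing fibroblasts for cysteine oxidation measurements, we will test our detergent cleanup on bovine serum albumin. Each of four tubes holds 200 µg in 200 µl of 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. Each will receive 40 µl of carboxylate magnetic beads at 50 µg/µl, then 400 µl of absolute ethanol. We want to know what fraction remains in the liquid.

The albumin is already denatured when it meets 63% ethanol, so its native solubility and negative charge are poor guides. In this procedure, SP3, ethanol probably aggregates unfolded protein onto the beads. We therefore expect under 10% to remain unbound and will keep the pH at 6.0.

We will multiply supernatant concentration by 640 µl and divide by 200 µg, using standards with matching detergent and ethanol. A loss well above 10–20% will prompt checks of assay background, ethanol fraction and bead amount before any buffer change.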